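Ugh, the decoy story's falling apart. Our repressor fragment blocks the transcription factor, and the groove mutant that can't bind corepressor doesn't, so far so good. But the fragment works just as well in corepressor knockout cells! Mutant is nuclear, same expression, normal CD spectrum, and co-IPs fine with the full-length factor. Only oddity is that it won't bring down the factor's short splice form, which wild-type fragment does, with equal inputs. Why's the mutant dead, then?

My best bet is that the groove also binds the transcription factor itself, and that this contact is what inhibits it. The knockout says the corepressor is dispensable, and the short splice form suggests your mutation breaks a second interaction. Full-length factor could hide that defect by holding the mutant through another site, in the region the short form lacks. The mutant would then still co-IP but fail to make the inhibitory contact.

The other good possibility is that the short form is the functional target. If it drives most of the activity in your cells, binding to full-length factor may be beside the point. Less likely, a corepressor paralog uses the same groove and covers for the knockout, perhaps also bridging the fragment to the short form.

I'd first express each isoform separately in cells lacking the factor, at similar levels, and titrate wild-type and mutant fragment against a reporter. If wild type inhibits full-length factor alone and the mutant doesn't, despite binding it, that favors the two-contact model. If only the short form is inhibited, that's your target. Check that each isoform activates the reporter by itself, and watch for endogenous factor, since mixed dimers would blur the answer.

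Then test binding with purified proteins, including the region unique to the long form. The two-contact model predicts that both fragments bind that region, while only wild type binds the short form. Use a concentration series, because an overexpression co-IP can hide a large affinity loss. If a corepressor peptide competes off the short form, that supports a shared groove.

If binding needs lysate, confirm that the knockout leaves no truncated corepressor, then compare wild-type and mutant partners by IP mass spectrometry in those cells. You may still have a decoy, just for a different partner, and ChIP or a gel shift would show whether it keeps the factor off DNA.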